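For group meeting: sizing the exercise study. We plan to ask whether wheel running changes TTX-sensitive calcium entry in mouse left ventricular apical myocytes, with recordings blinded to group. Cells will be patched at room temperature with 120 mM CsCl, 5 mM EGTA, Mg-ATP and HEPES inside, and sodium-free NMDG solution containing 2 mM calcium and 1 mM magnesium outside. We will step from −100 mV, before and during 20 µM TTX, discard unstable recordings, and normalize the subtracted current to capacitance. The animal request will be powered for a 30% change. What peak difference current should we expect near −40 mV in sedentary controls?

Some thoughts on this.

What does the subtraction isolate? It captures everything flowing through channels that TTX blocks. At 20 µM, that includes most cardiac sodium channels. Do ordinary calcium channels intrude? They should contribute little near −40 mV, and discarding unstable cells limits rundown artifacts.

Which ions can then cross the sodium channels? Outside, NMDG is effectively impermeant, so calcium supplies a small inward current. It is tempting to stop there. But what can leave? The pipette holds 120 mM cesium. Cesium permeates sodium channels poorly, which normally lets me ignore it. Here its competitor is another poor permeant at one sixtieth of the concentration. With no cesium outside, its flux is outward even at −40 mV. TTX blocks both flows, so the difference trace is calcium entry minus cesium exit.

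Could they be comparable? I can try a constant field estimate. At −40 mV, equal permeabilities would make the cesium current nearly four times the calcium current. Calcium therefore needs about a fourfold permeability advantage just to break even. I do not know the exact ratio in these cells, and ions interact in the pore. Still, substantial cancellation looks likely.

What does that do to the study? A 30% change in a small remainder is not a 30% change in calcium entry. If running adds channels, both flows could grow while the net current barely moves. Blinding and capacitance normalization cannot repair that.

I would expect a net current near zero, perhaps a few tenths of a pA/pF or less, and possibly outward. I am more confident about the cesium contamination than about the size or sign. I would not base the animal request on this recipe. Replace internal cesium with NMDG, then measure the mean and variance in a small sedentary pilot and power the study from those.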